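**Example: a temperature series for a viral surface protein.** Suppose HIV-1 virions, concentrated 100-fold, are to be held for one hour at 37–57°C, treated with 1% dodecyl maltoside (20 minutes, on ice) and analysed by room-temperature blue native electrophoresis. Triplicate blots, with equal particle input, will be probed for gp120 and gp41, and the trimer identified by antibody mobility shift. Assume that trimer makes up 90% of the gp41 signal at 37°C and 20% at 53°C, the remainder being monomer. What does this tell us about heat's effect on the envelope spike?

The obvious reading is that heat breaks up the envelope trimer. Its share of the gp41 signal falls from 90% to 20%, so roughly three quarters of the starting trimer is lost, while monomer rises from 10% to 80%.

That reading would be undone if the analysis itself were producing the monomer, since detergent and Coomassie dye can separate weakly associated membrane proteins. However, every sample receives the same extraction on ice, after heating has ended, and runs under the same conditions. The 37°C sample remains 90% trimeric, so handling accounts for at most about 10% monomer in spikes kept at that temperature. The gel cannot distinguish subunits that parted in the membrane from those loosened by heat and then parted on extraction, but either way heat has disrupted the contacts holding them together.

Simple loss of material is also a poor explanation. Particle input is equal, the comparison uses proportions within each lane, and the signal appears in a monomer band. Following membrane-anchored gp41 means that gp120 shedding alone would not remove the protein being measured, and the antibody shift supports the identity of the trimer band.

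The straightforward interpretation holds. An hour at 53°C disrupts most envelope spikes, converting trimers that withstand mild extraction into material whose gp41 runs as monomer.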